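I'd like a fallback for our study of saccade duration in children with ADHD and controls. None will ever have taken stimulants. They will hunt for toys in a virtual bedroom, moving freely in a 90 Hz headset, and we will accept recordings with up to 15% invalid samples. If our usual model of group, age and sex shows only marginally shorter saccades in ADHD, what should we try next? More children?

Most people would ask whether stimulants are blunting the difference, but your children won't have taken any. I would look instead at how widely the accepted recordings can vary in completeness. A number that depends partly on how much material went into it can divide groups for that reason alone. Tumour spheroids stained with LysoTracker Deep Red show this: total fluorescence, which one might read as stress, falls with drug dose because less living tissue remains to be stained.

Your hidden quantity is usable gaze signal. Restless children may supply less of it, and with roughly five samples per saccade, a dropout probably truncates the movement or breaks it in two. That would push the ADHD durations down. Recruiting more children could simply make you more confident of a tracking difference.

So first calculate percent invalid samples for each child over the search period, and compare groups with a rank-sum test. An imbalance can matter even if most values are below 1%. Provided that the groups overlap, fit `duration ~ group + age + sex + percent_invalid`. Don't omit the term on the grounds that ADHD causes restlessness, since a disturbed headset is not eye behaviour. Report both group estimates and the loss slope with intervals, noting whether the effect shrinks or just becomes less precise. If it doesn't survive, say that you cannot disentangle it from tracking quality.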